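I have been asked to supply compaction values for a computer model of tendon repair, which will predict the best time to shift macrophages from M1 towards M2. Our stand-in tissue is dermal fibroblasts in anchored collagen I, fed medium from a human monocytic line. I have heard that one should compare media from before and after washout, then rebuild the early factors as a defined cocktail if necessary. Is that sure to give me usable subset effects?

Does the collection window matter? Yes. For at least one such line, with these gels in 10% serum, first-day medium ranks compaction M1 lowest, M2a next and M2c highest. Post-washout medium gives no clear separation. If I fed only late values into the model, it could predict that switching subsets achieves nothing.

Is rebuilding workable? Yes again. In 2.5% serum, an M1 cocktail gives less compaction than M2 cocktails. Whether it beats late medium at equal serum has not been shown, and it may leave M2a and M2c indistinguishable.

So I will collect at 24 hours, wash, and collect again at 48. I also need each set of agents incubated for a day without cells, because LPS plus IFN-γ affects the gels directly. That means 100 ng/mL LPS with 20 ng/mL IFN-γ for M1, 20 ng/mL each of IL-4 and IL-13 for M2a, and 50 ng/mL IL-10 for M2c. I will compare all these with plain medium at 72 hours, holding serum constant since it promotes compaction.

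If late medium resolves the subsets, I can take my values from it. If only early medium does, and the agents do not account for that, I will assay three early batches and rebuild each subset's mean concentrations without agents. An example M1 recipe, in ng/mL, is TNF-α 10.052, IL-1β 0.842, IL-12 0.006, IL-8 13.637, IL-18 0.339, MCP-1 89.730 and TGF-β 9.999.

That leaves out IL-6, vesicles, lipids and unmeasured proteins, so I will add the agents back to part of each cocktail. This is said to approach early medium, but a match counts only if agents alone fit worse.

I will book the four-way comparison first, and give M2a and M2c separate parameters only if my controlled gels tell them apart.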